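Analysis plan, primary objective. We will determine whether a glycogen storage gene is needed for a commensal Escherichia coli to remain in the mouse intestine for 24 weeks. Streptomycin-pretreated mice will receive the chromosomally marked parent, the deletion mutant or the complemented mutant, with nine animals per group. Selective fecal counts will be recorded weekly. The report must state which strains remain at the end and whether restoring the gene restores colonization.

The customary analysis would score consecutive negative pellets as loss of colonization. That could exaggerate the defect and understate rescue, because strains can persist internally through months without detectable shedding. We will therefore retain every mouse, including fecal-negative animals, until week 24. After a final pellet collection, contents of the proximal small intestine, ileum, cecum and colon will be separately weighed, homogenized and selectively plated. Final colonization and rescue will be judged from CFU/g and the proportion positive in each segment. Shedding will be reported separately, since a complement absent from feces may still reach parental loads inside.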